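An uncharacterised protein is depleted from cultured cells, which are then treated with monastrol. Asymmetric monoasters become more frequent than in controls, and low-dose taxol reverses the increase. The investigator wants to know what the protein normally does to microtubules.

1. Direction must be measured independently, but how?

Compare spindle regrowth after cold treatment in depleted and control cells, including time zero, and test purified protein for tubulin polymerisation and stabilisation. Assign a role when these agree.

2. Why doesn't the rescue prove that the protein restrains growth?

Depleting an assembly promoter can give the same rescued asymmetry. It shows only involvement in spindle microtubule dynamics.

3. Does this ambiguity occur everywhere?

It may not, since evidence is sparse and laboratories disagree. Check your own aster scores against the independent assays.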